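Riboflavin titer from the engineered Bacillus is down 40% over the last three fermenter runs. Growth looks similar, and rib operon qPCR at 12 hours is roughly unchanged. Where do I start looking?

Start with the strain and seed train, because my best bet is that low producers are taking over. Unchanged rib transcript at 12 hours doesn't exclude a later takeover, or mutations affecting enzyme activity or GTP supply.

The quickest way to narrow it down is one shake flask experiment, in triplicate, crossing your earliest master stock and current seed with old and current medium lots. While that grows, re-assay a retained good sample beside a recent one. I'd rank the causes like this:

- The strain has drifted if the loss follows the seed. Plate the seed and end-of-run broth, look for pale colonies, and check marker retention and cassette copy number. Make a fresh working bank from a verified producer, keep selection on in the seed, and minimize passages.
- A raw material has changed if the loss follows the medium. Yeast extract and corn steep liquor are the usual suspects, since their purine and metal content can shift production without affecting growth. Swap components individually, then reserve a good lot.
- The process has shifted if all the flasks produce normally. Overlay dissolved oxygen, agitation, feed, base addition and off-gas for good and bad runs. Extra acetoin, acetate or lactate suggests oxygen limitation or overfeeding, so recalibrate the probes and check feed delivery by weight.
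- The assay is under-reading if fresh preparation closes the gap. Riboflavin crystallizes at high titer and gets spun out with the cells. Dissolve whole broth in about 50 mM NaOH, neutralize promptly, protect it from light and read against fresh standards.

Also plot titer against time for all the runs. A lower rate from the outset favors seed or medium, while a late plateau favors feed, oxygen or instability during the run. Ask what changed just before the first bad batch, including servicing.

If nothing stands out, run the master stock in the fermenter with later qPCR samples, and sequence a poor-run isolate against it. If your qPCR covers only one or two rib genes, assay the rest from good-run and bad-run cDNA before ruling out expression, since one gene can hold steady while its neighbors fall.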